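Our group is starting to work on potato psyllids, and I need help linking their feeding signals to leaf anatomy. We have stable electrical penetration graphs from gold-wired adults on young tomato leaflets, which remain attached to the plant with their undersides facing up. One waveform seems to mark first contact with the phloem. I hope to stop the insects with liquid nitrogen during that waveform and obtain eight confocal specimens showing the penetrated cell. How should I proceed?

A rushed attempt could assign the waveform to the wrong cell, or to none, because the stylets are no longer there. Nitrogen poured onto an insect tends to push it off and unseat its mouthparts. The most important precaution is to put the leaflet between the stream and the psyllid.

1. Strap the attached leaflet to a rotating holder with an access hole. Fasten the gold wire to a contact on that holder so that turning does not tug the insect.
2. Let the psyllid take hold, then gently roll it into a hanging position, leaving the space above clear. If it is already feeding, verify that the waveform persists.
3. If you have suitable equipment, keep the nitrogen under vacuum for several minutes until it solidifies, and use it within about 15 seconds of releasing the vacuum. This should lessen insulating boiling. Otherwise, test ordinary nitrogen.
4. When the waveform appears, pour on the upper face, opposite the psyllid, without stopping the recording.
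5. Heap powdered dry ice on the leaflet immediately.
6. Cut it off into 95% ethanol at −78.5 °C. Wait at least two days, hold it at −20 °C for at least one more, and warm it slowly in a foam box.
7. Examine the underside in ethanol under a stereomicroscope with transmitted light. A missing body often leaves embedded stylets behind.
8. Dissect from the top down to the phloem, removing the xylem. Then excise about 50 mm² around the stylets, stain it and image it.

Accept specimens with visible tips and a waveform that ran until freezing, and record doubtful cells as uncertain.

With aphids, only a third to a half of attempts keep their stylets, so provisionally allow 16 to 24 freezes plus dissection spares. The advantage has not been quantified and comes from small aphids on thin melon leaves. Run a psyllid pilot to check retention and tissue quality, especially near thick veins.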